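Antibody staining for flow cytometry is meant to measure how much capsule coats a bacterium. Formaldehyde might seem certain to spoil a capsule bearing amino groups, yet polyclonal antibodies can still bind afterwards. Live staining can do worse, probably because loose capsule washes away. A detectable feature may tolerate killing better than handling.

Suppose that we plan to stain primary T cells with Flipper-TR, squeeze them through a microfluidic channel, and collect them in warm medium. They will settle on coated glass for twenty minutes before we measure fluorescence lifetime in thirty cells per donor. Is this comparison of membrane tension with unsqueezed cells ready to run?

The plan accepts a delay to keep its specimen alive. Such detours can lose information that preservation would have kept. Here settling corresponds to washing the bacteria: tension may relax, making the squeeze look ineffective. Unlike the capsule antibody, however, this probe should go in before the fixative.

In a cancer line, Flipper-TR lifetime differences survive when cells are stained alive and fixed while still perturbed. T cells may behave similarly, but need a pilot. Stain with 1 µM probe for 40 minutes at 37 °C, then divide cells between full-strength and half-strength saline. Fix both in 4% paraformaldehyde for 15 minutes, starting while the latter are swollen. If those read higher, fix the experimental cells straight from the channel and compare them with identically fixed controls.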